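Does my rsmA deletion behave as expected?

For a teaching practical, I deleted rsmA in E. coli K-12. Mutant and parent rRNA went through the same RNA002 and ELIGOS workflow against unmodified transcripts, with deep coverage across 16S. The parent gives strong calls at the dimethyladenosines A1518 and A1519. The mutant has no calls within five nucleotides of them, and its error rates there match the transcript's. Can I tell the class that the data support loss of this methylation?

Best answer: Yes, you can. A missing call misleads when the workflow cannot see that particular site even in wild type, as normally happens at 23S m6A1618 or the m5C sites. Your parent gives strong calls at the very positions you care about, so that concern does not apply.

The ordinary reading stands. Coverage is deep, the signal has not merely shifted to a neighbour, and the error rates have fallen to the unmodified level, so this is no near miss at a threshold. RsmA is also the enzyme responsible for both dimethyladenosines.

Plot the parent, mutant and transcript error rates across the region, and report that the result supports loss of RsmA-dependent methylation. Avoid converting the rates into an exact percentage of methylated ribosomes, because they are only semiquantitative. If you want to extend the practical, restoring rsmA should bring the signal back.

Labs have had mixed results over which sites get called, so have the class check the parent's calls again in any new run.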